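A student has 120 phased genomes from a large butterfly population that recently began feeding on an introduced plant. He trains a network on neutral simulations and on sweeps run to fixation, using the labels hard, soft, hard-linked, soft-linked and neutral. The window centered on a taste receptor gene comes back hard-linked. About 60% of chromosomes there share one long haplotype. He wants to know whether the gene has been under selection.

**1. Does this label rule out selection on the receptor?**

No. A classifier that knows only finished sweeps assigns most unfinished hard sweeps to a linked class, even when they sit in the center. A haplotype at 60% fits either an ongoing sweep here or a completed one nearby.

**2. Wouldn't the surviving diversity make an ongoing hard sweep register as soft?**

It rarely does. Soft sweeps tend to raise several haplotypes. A single frequent haplotype on a varied background looks more like the shoulder of a fixed sweep, which plausibly explains the linked label. Evidence across labs is mixed, so he should check by giving his network simulated, centered sweeps stopped at 0.60.

**3. How should he redo the analysis?**

He should add partial hard, partial soft and both of their linked classes, simulating roughly 2,000 examples for each of the nine under the butterflies' history. Partial sweeps should end anywhere from 0.20 to 0.99, lying centrally among 11 subwindows or, for linked examples, off center. Retraining should catch most partial hard sweeps while barely affecting the original classes. A held-out confusion matrix will show how often neighboring windows are still confused.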